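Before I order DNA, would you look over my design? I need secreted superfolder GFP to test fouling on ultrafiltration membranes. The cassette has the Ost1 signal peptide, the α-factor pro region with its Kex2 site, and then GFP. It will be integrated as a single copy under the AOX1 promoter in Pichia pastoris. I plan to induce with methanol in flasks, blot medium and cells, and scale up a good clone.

Your design is reasonable, so order it as drawn.

This leader becomes a liability for superfolder GFP in wild-type Saccharomyces cerevisiae. Ost1 already brings the protein into the endoplasmic reticulum during translation, so the pro region's main benefit, rescuing posttranslational entry, is redundant. Despite faster export, the hybrid then suffers heavier Vps10-dependent loss to the vacuole than a direct Ost1 fusion.

You are using Pichia, where very little of this GFP reaches the vacuole. Expect the hybrid to secrete well and leave little in the cells.

1. Confirm single-copy integration and induce as planned.
2. Blot matched amounts of medium and cells. Outcomes have varied between groups, so see for yourself that most product is outside.
3. Check that the band has the size of mature GFP, using mass spectrometry if cleavage looks doubtful.
4. Scale up a clone that passes.

If you later test membranes with another protein, even a fluorescent one, compare yield and processing from Ost1 alone, this hybrid and the complete α-factor leader.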